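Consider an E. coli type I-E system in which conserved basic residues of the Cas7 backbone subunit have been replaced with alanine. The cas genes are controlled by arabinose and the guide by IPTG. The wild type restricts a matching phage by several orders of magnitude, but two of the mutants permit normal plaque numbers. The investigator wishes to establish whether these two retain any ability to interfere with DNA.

Normal plaquing does not exclude residual interference, probably because successive infections mask partial defence. Plasmid establishment can reveal it. This advantage has limited experimental support and should be verified with a known weakened control in other systems.

Induce mutants, wild type and a no-spacer strain with 1 mM of each inducer before preparing competent cells. Electroporate aliquots from at least three independent batches with about 10 ng of an empty vector, a protospacer plasmid with a functional PAM, or an otherwise identical escape mutant. Use a compatible backbone, select for it, and determine colonies per microgram.

For each batch, I = log10(empty-vector efficiency / target efficiency), corrected by subtracting the no-spacer value. In a valid assay, the wild type scores about 2 and the escape plasmid always transforms like the vector.

Reproducible, target-specific reductions exceeding baseline variation demonstrate activity. As a working rule, a mutant is classed as inactive under these conditions only if its confidence interval contains zero and excludes 0.5. Inconclusive measurements are repeated.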